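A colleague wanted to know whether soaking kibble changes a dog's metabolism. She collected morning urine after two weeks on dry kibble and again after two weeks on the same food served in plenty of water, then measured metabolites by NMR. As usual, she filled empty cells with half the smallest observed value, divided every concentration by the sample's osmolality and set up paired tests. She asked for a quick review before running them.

Go back to the raw table first. Soaked food probably dilutes the urine, and if osmolality halves, your filler constant doubles after division and resembles a diet effect. So does noise. Inspect the peaks in the wateriest samples, count results below the quantification limit for each diet, and compare only compounds measurable on both. Treat occasional nondetects as censored. Next, plot log raw concentration against log osmolality, overall and within each diet. Divide where the slope is near one, and analyze compounds that stay flat separately, without division.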